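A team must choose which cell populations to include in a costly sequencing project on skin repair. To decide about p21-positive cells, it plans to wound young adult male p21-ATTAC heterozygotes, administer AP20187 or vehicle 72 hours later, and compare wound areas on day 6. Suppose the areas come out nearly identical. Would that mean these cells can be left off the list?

**Would this justify excluding them?**

No. Day 3 dosing has no significant effect through day 6, yet pre-wound dosing delays early closure in homozygotes, though not significantly in heterozygotes.

**What should the team check?**

Since labs' findings differ, it should test its own mice with 2 mg/kg or vehicle 3 hours before wounding. It should measure closure on days 1–3 and, in another full-sized cohort, dermal p21 depletion 24 hours after dosing.

**What if depletion is poor?**

It should try homozygotes, switch if they deplete clearly more, and keep the cells listed meanwhile.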